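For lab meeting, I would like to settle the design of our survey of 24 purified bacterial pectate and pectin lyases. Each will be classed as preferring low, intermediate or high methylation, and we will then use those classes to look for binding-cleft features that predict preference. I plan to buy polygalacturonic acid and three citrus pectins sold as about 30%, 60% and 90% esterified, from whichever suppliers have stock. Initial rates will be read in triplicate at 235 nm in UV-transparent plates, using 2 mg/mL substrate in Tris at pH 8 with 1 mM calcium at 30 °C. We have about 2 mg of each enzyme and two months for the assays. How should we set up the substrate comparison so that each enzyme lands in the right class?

Your classes will reflect methylation only if nothing else about the substrates changes their ranking. Enzyme concentration and active fraction cancel because you compare each enzyme with itself. Both lyase types produce unsaturated products absorbing near 235 nm, and modest differences in absorptivity should affect only near ties. Highly esterified pectin can undergo spontaneous elimination at pH 8, but short reads and ordinary substrate blanks handle that.

Calcium binds low-ester chains more strongly, and pH 8 favours pectate lyases. These effects make your classes specific to the buffer, but they still give you a consistent definition.

Mixed sourcing is harder to dismiss. Commercial pectins can differ in chain length, galacturonic acid content, added sugar, salts and whether their free carboxyls are scattered or in blocks. A lyase sees only a few residues, so one requiring unmethylated stretches could work well on a blocky 60% pectin and be classed as intermediate. Triplicates would agree, and control enzymes at the two extremes could behave perfectly. Your cleft analysis might then explain manufacturing history, and even a single supplier would not guarantee a common parent or process.

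I would therefore buy one lot of the roughly 90% pectin and make approximately 60%, 30% and near-zero material by graded, cold alkaline de-esterification, which removes esters approximately at random. Dialyse all four alike and assay them at equal galacturonic acid concentration, near your planned loading. Allow about two weeks, which fits your schedule and consumes no enzyme.

Take two precautions. Measure the resulting esterification and chain size, since alkali can also cleave the backbone. Then repeat the rates at a lower substrate concentration, leaving enzymes with tied or reversed rankings unclassified.

I am fairly confident that this will separate low from high preferences cleanly, and less sure that you will find a distinct intermediate class.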